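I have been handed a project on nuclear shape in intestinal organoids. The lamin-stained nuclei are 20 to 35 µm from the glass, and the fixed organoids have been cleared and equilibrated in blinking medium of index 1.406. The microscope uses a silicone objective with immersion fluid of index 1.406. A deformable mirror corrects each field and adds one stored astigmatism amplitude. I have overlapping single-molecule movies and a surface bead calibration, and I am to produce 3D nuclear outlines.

These movies encode height because astigmatism stretches each spot one way above focus and the perpendicular way below. I can use the surface calibration provided that the width difference, wx − wy, changes with z in the same way inside the organoid.

When would that fail? With mismatched immersion, spherical aberration accumulates with depth, and the higher orders that the mirror leaves behind make spots too round. I would then need simulations to choose stronger astigmatism for deeper fields.

Here, though, the sample and immersion indices, ns and ni, are both 1.406. The mismatch path error is d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], for depth d and normalized pupil radius ρ. The square roots cancel at every depth, so I have nothing of this kind to compensate for.

I will keep the stored amplitude, fit both widths and read z from the bead curve. Then I will correct drift, offset each plane by its stage position and merge. As usual, I will check that the lamina coincides in the overlaps before tracing the outlines.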